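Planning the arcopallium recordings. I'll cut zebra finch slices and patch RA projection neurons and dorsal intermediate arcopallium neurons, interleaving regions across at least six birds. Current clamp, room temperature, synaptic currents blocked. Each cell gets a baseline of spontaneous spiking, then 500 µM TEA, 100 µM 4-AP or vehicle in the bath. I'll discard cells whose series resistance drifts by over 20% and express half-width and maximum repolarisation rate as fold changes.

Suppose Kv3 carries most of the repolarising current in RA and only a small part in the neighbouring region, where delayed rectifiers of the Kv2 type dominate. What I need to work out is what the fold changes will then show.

Both drugs should broaden spikes and slow repolarisation much more in RA than in the dorsal intermediate arcopallium, because these doses block much of the Kv3 current and largely spare Kv2.

Neither drug is fully selective. TEA also reaches BK, Kv7 and some Kv1 channels, and 4-AP reaches Kv1. To upset the prediction, these would have to carry a large share of repolarisation, particularly outside RA, whereas here Kv3 and Kv2 dominate. Kv7 is too slow to shape a narrow spike much, and 100 µM 4-AP essentially spares BK, so agreement between the drugs argues against both. Kv1 is the shared target, but at the soma it mainly affects threshold and firing pattern, so it should add little broadening.

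The expected contrast holds. As rough estimates, RA half-width should rise 1.5- to 2-fold, with maximum repolarisation rate falling to 0.4–0.7 of baseline. The neighbouring cells should show about 1.0–1.2 for half-width and 0.8–1.0 for repolarisation rate, while vehicle stays near 1 in both regions.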